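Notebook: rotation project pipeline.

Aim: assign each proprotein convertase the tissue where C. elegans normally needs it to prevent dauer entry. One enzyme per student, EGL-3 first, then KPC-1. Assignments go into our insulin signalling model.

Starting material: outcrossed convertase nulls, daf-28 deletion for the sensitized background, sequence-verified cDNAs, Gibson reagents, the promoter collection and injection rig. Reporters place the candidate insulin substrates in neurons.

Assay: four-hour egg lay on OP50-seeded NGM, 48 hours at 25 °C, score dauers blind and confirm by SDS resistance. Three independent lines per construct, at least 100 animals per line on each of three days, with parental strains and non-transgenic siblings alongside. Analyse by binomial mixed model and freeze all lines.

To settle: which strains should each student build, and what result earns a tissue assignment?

The freezer stocks suggest an obvious route: cross each null into the daf-28 deletion, express the cDNA tissue by tissue, and see what rescues. Let's ask what that would tell us. Rescue maps a site of action best when a protein and its product stay in the cell that makes them. Convertases work in the secretory pathway, and their insulin products travel. An overexpressing tissue could supply enough mature insulin, or possibly released enzyme, to prevent dauer without normally being needed, although labs have seen this kind of rescue succeed for some phenotypes and fail for others. Neuronal substrate reporters make neurons plausible, but do not exclude other sources.

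Three lines and non-transgenic siblings handle array variation, but every line could share that misleading rescue. To learn where the enzyme is needed, we must remove it there. An auxin degron relies on cytosolic machinery that cannot reach a luminal enzyme such as EGL-3, while RNAi spreads between tissues and works poorly in neurons. Deleting the gene avoids both problems.

We also need a phenotype to map. If a convertase acts mainly through DAF-28, deleting daf-28 could hide its contribution, so each double mutant must first form clearly more dauers than daf-28 alone. Egg retention or slow growth could shift staging, but SDS resistance should separate dauers from merely delayed larvae.

I'm fairly confident that rescue alone risks putting the wrong tissue into our model. Each student should build the null with the daf-28 deletion as a benchmark and, if dauer entry rises, flank the endogenous convertase gene with loxP sites by CRISPR in the daf-28 background. They should then add single-copy Cre drivers for neurons, intestine, hypodermis and muscle, checking specificity with an excision reporter. A tissue earns the assignment when deletion there raises dauer entry above both the Cre-only and loxP-only controls, towards the double mutant level. We record that as a requirement in this sensitized background. If no single deletion does so, we leave the enzyme unassigned, since tissues may cover for each other.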